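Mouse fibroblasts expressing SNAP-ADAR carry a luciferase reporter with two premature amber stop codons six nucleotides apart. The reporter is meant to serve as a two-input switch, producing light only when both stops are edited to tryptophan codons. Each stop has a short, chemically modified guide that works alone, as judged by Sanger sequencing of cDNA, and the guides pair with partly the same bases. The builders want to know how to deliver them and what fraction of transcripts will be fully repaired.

A G peak records that an adenosine was edited at some earlier time, whether or not a guide is still bound. The yield G/(A+G) therefore measures accumulated product and does not measure occupancy.

Suppose the first guide occupies a transcript for a fraction f of the time. In a simple model, the second guide's editing rate falls from k to k(1−f). Expecting exclusion amounts to assuming that f is near one, which chemical stability does not establish. If visits are brief, f can be small, and each site keeps nearly its original rate. Staggering or building a dual-site guide would then relieve almost no competition.

It follows that the first experiment is to transfect both guides together, each at its working dose. Brief binding is inferred and may not hold in these fibroblasts, so also pair each guide with a non-overlapping, enzyme-recruiting guide at matched total dose. Change strategy only for an overlap-specific loss.

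For yields p and q in the mixture, full repair equals pq under independence and must lie between max(0, p+q−1) and min(p, q). Sequencing individual amplicons measures it directly.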